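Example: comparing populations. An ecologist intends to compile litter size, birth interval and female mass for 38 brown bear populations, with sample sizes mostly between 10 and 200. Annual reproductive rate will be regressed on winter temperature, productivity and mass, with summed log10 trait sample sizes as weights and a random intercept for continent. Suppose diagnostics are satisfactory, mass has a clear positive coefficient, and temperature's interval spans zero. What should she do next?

The numbers begin as field counts of cubs and intervals between litters. Cubs that die before being seen are left out, and short studies tend to miss long intervals, so litter size divided by interval is an observed reproductive rate. Mass likewise depends on the season of capture. These differences would have to track climate or mass systematically to overturn the result, and nothing described suggests that they do.

At the weighting step, heavily studied populations might seem able to dominate, but the logarithm prevents this. Three traits with ten observations each give a weight of 3, while three with 200 each give about 6.9. Among 38 populations, even the heaviest would hold only roughly 4–6% of the total weight. That is unlikely to create a clear mass effect or hide a strong temperature effect.

In the regression, any influence of temperature that passes through body size is credited to mass. The temperature coefficient therefore compares populations of equal mass and productivity. This matters to the extent that those predictors are correlated, and it limits the interpretation without invalidating the model.

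She should go ahead and report the fit, with coefficients and intervals. Populations with heavier females reproduce faster after adjustment, and there is no clear evidence of an additional winter temperature association. She should state how large a temperature effect the interval still allows, rather than claim that there is none. The weights can stay, and a model omitting mass is needed only if she also wants temperature's overall association.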